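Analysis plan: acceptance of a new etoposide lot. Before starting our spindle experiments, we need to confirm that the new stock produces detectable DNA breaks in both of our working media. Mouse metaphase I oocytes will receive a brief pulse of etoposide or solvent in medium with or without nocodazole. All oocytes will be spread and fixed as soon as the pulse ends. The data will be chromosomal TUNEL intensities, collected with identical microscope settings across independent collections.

We will interpret TUNEL intensity directly as evidence of breakage. Under-detection is a concern once damaged oocytes have recovered without microtubules, when their bivalents become disorganised and probably harder to label. These samples have no recovery period, and TUNEL still rises immediately after damage in nocodazole, so no second assay is needed.

We will subtract background, average the oocytes within each condition and collection, and calculate etoposide minus solvent for each medium. Collections will serve as replicates for confidence intervals. The lot will pass if both media show a clear increase.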